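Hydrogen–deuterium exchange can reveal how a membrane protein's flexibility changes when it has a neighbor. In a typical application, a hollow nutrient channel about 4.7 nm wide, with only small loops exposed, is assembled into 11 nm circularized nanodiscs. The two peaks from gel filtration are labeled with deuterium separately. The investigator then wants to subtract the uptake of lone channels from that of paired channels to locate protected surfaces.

The sign of every difference depends on identifying the paired sample correctly. Choosing the earlier peak by habit could turn protection into apparent exposure. Two such channels overfill a bilayer roughly 9 nm wide, and the closed belt accommodates them by holding less lipid and becoming oval. Pairs can consequently emerge after the wider, lipid-rich discs containing lone channels.

Take the later peak as the tentative paired sample. Since this order is not known to be general, count channels in cryo-EM class averages of both pools before performing the subtraction.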